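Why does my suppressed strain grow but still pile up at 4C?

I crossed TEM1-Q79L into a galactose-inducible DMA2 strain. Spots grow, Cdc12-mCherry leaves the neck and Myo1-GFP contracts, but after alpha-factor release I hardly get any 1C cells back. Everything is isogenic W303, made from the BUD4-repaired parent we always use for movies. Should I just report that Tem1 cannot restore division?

That conclusion is too broad, because your parent can determine the answer. With excess Dma2, TEM1-Q79L allows septin clearance and growth whichever BUD4 allele is present, but FACS shows restored division only with W303's original truncation. Nobody yet knows why.

Remake your control, both singles and the double with that truncation, avoiding a knockout, which clears septins by itself. Run all eight together, checking that DMA2 alone blocks both sets. Report clearance, contraction, 1C recovery and growth individually for each allele. Your current pattern suggests a remaining septation or separation defect in repaired cells.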